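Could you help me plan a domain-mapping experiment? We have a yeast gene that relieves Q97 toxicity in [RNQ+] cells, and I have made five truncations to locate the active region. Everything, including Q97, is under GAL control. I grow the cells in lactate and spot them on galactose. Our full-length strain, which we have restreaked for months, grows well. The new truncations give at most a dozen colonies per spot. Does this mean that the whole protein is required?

Resistance in this assay depends on a culture's history as well as its plasmid. Your old strain may have lost its Rnq1 seeds, whereas the new ones face Q97 aggregation within hours of first making their truncated proteins. Under those conditions even Hsp104 can give just a few colonies, so your fragments may well be active.

1. Remake the full-length strain alongside the truncations, empty vector and Hsp104, all from the same [RNQ+] stock. Raise several transformants of each in selective lactate at 30°C.
2. Give half of every culture a night in selective medium with 2% galactose, and let the other half carry on in lactate. This is the key addition. Active constructs can then give continuous spots while inactive ones still fail, most likely through progressive seed loss and expansion of protected cells.
3. Bring all cultures to one density and spot tenfold dilutions on selective galactose and glucose.
4. Build your map mainly from the induced halves. Call a fragment active when it consistently gives even growth above induced vector. Their glucose spots may differ because Q97 has already killed some cells.
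5. Record colony numbers from the lactate halves. A dozen colonies that keep appearing with one fragment, and not with vector, suggest that it retains activity.
6. Retransform active fragments and check that Q97 is still made, as the overnight step can favor unrelated escapers. Check expression of inactive fragments too.
7. Compare supernatant and pellet Rnq1, including in your old strain. To attribute seed loss to a fragment, express it without Q97 and measure soluble Rnq1 against vector at one and seven days. A positive result maps seed erosion, leaving protection of prion-containing cells unproven.

The evidence behind this plan is modest, so rehearse both routes with your controls. Tune the induction until Hsp104 is uniform and vector is still inhibited, but avoid long passaging, which can solubilize Rnq1 in controls as well.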